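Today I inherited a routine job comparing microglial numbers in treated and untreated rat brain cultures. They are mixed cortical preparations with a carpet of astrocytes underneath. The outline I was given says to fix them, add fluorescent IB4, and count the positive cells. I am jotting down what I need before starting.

The untreated microglia will probably be largely ramified, and they sit among astrocytes. IB4 may barely distinguish them from that background, although it lights up round, activated cells. I could therefore undercount controls and mistake activation for growth. I will stain everything for Iba1 or CD11b, count each positive body containing a nucleus, and use IB4 only for the round fraction. Since this concern rests on qualitative observations, I will double-stain untreated coverslips, score the lectin first, and see how many additional cells the antibody reveals.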